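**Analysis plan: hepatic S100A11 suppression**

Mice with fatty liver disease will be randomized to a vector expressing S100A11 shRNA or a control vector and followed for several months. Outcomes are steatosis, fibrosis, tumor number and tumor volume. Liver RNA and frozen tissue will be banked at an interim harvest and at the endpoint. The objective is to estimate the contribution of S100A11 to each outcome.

A simple two-group comparison could overstate fibrosis protection and miss tumor protection. Sustained knockdown may also deplete S100A10, whose loss reduces scarring but favors tumors in fatty liver.

Because qPCR and brief cultures can overlook this, we will immunoblot both proteins with paralog-specific antibodies at each harvest, dividing loading-normalized signals by the control mean. This depletion is not yet established across models.

If S100A10 declines, a depletion-matched S100A10-only arm will determine its effect on steatosis, where published directions conflict. Outcomes will be attributed to treatment unless S100A10 is preserved or restored.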